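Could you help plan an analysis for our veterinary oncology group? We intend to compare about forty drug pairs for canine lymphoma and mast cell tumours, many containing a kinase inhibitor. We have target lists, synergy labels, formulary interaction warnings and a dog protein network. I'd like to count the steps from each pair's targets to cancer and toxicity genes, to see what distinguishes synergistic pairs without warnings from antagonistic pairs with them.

Be prepared for distance to point the wrong way. On human STRING, with mainly kinase inhibitors and taxanes, synergistic unflagged pairs sit closer to both disease and toxicity genes in most cancers. Propagation with enrichment mostly assigns higher disease scores to those pairs and higher general toxicity and liver scores to antagonistic flagged pairs, although heart and nerve scores remain reversed. I'd expect something similar in dogs, subject to the check in step 4.

1. Run a random walk from each pair's pooled targets, with restart probability 0.5.
2. Sort the non-target genes by probability. Keep those above the point farthest from the line joining the curve's ends.
3. Run positive-tailed, preranked enrichment against separate disease and toxicity sets of 5–500 genes. Compare normalized scores between groups within each cancer, in both directions.
4. Score held-out flagged and unflagged pairs, matched for synergy and class, by enrichment and shortest-path separation. Include random targets matched for number and degree, unrelated sets, and toxicity sets without disease genes.

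Stay with separation if it reliably finds your formulary's flagged pairs and enrichment adds nothing.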